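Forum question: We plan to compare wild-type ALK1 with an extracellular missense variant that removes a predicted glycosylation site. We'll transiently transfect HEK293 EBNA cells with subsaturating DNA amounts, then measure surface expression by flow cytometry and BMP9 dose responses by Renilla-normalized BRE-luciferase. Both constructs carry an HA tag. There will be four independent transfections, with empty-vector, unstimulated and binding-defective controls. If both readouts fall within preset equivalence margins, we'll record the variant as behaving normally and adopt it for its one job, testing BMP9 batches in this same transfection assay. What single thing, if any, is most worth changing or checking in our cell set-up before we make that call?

The usual worry with transfected receptors is that overexpression hides a defect. Spare receptors can give a normal dose response even when folding or trafficking is impaired, and subsaturating DNA doesn't fully prevent this, because individual cells can still take up many plasmids. HEK293 cells also differ from endothelium in glycan processing and endoglin levels. Those points would matter if you were calling the variant benign in patients. But you will use it in the very system in which you are testing it, so a defect that stays hidden there does no harm.

For that job, the signal does have to come from the transfected receptor. BMP9 can act through endogenous receptors such as ALK2, particularly at high doses, which could make a dead variant look active. Your empty-vector and binding-defective controls would expose that. Serum contains BMPs, including BMP9, which could raise the baseline and compress the response, but this would be evident from your unstimulated wells and dose curves.

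The HA tag could affect the receptor, but it is on both constructs and will remain on the one you use. Detecting the tag also avoids relying on a native epitope that might change with the glycan. The predicted site may never be glycosylated at all, yet your decision doesn't depend on whether it is. Finally, four transfections might give imprecise estimates, but with confidence intervals judged against preset margins, noise makes equivalence harder to establish.

I see no risk here that justifies changing the cell set-up. Go ahead as planned and, if both readouts meet the margins, record the variant as behaving normally in this assay and use it for batch testing.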